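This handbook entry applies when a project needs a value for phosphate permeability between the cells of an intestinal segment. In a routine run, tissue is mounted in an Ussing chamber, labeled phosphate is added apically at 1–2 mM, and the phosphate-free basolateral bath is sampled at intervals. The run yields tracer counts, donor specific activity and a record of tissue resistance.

Run the same gradient both ways before labeling any flux paracellular.

1. Pair neighboring tissues at zero voltage, because diffusion should then be equal in both directions.
2. Load phosphate and tracer apically in one (Jab) and basolaterally in the other (Jba), at the same concentration C. Keep receivers phosphate-free so the gradients mirror each other.
3. Put a confidence interval on Jab/Jba. Saturation only limits a carrier's rate, so even a sparse carrier may supply much of Jab.
4. Record any excess, Jab − Jba, as active flux, and use P ≈ Jba/C. Jab/C includes the carrier and must be labeled apparent total permeability.
5. Use about 0.1 mM to favor active transport and about 70 mM to favor diffusion, in pH 6 Ringer to limit precipitation. These choices rest on limited mouse evidence, so recheck symmetry at the high concentration for each preparation. They do not give the shares in vivo.
6. Compare P with an estimate from dilution potentials and inspect the mounting, because secretion and crushed edges both raise Jba.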